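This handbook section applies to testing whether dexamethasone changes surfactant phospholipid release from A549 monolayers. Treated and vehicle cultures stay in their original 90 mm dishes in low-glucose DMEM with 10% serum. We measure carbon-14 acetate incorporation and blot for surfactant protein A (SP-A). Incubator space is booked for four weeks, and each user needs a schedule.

The customary schedule allows three weeks for differentiation, but that tests the drug on failing cells. Growth stops, sterol esters accumulate and SP-A rebounds while respiration falls and about a third of cells are dead or dying.

1. Seed 200,000 cells per dish and feed every two to four days. Heavier seeding will probably hasten the decline.
2. On day 5, change to serum-free medium with 0.5 µCi/mL carbon-14 acetate, and **harvest on day 7**. This choice matters most, because secretion per protein peaks about then.
3. If phosphatidylglycerol is the priority, label from day 2 to day 4. Its synthesis falls progressively and nearly vanishes by day 25.
4. Extract the medium and calculate lipid counts per millilitre × volume ÷ cell protein, to correct for biomass. Separate cellular lipids by thin-layer chromatography and report totals, since percentages can hide falling incorporation.
5. Stain an unlabelled parallel culture with annexin V and propidium iodide, because dying cells shed membrane lipid.
6. Compare days 4, 7 and 10 on your first run, as evidence for the exact peak is limited.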